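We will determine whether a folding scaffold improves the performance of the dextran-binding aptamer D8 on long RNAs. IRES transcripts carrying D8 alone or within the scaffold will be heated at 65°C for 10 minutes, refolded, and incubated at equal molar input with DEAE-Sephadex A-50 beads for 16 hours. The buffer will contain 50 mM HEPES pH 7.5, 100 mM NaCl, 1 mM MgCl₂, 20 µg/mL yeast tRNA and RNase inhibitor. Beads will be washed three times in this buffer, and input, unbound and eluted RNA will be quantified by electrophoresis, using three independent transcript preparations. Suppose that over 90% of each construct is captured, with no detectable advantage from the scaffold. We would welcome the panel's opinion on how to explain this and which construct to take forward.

Let's suppose we drop the scaffold and later find that it mattered, although our replicates agreed and the RNA was intact. What could we have missed? Our fractions tell us where the RNA went, but none tells us whether D8 put it there.

So we work back to the beads. D8 binds the dextran of ordinary, uncharged Sephadex. DEAE-Sephadex A-50 carries positively charged diethylaminoethyl groups and is an anion exchanger. At pH 7.5 and 100 mM NaCl, a long RNA binds tightly through its phosphate backbone, whatever its tag, and washing in the same buffer leaves it there. Could our tRNA block this? We supply 20 µg/mL against a capacity of roughly milligrams per millilitre of resin, so it falls far short. Charge alone can account for all the capture, and shortening the 16 hours would not help.

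We should therefore read the result as ion exchange masking any difference, and choose neither construct on this evidence. We take both into a repeat on neutral Sephadex, such as G-100 or G-200, with an untagged IRES transcript, soluble dextran competition and some earlier time points. We expect the untagged RNA to bind DEAE beads just as well, and we pick the construct with better tag-dependent recovery on the neutral ones.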